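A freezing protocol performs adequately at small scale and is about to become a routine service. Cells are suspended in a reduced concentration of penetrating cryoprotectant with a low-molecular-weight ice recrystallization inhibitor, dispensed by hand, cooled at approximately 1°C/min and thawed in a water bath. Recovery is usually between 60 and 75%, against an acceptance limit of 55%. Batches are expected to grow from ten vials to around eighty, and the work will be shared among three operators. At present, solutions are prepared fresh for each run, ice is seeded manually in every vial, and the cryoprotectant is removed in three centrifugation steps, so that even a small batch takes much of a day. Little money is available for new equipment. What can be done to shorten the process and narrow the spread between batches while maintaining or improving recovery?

Start by simplifying the wash and seeding, and fix the cryoprotectant and inhibitor exposure time, which is likely to vary most at eighty vials.

1. Replace three spins with one. Dilute about tenfold over five minutes, slowly at first, then spin at around 300 g for five minutes for typical mammalian cells. Keep a second wash if residual limits require it.
2. Seed a rack at a time by touching the vial walls with a nitrogen-chilled metal bar at about -5 to -7°C. Try omitting seeding too, but expect more risk of scatter with reduced cryoprotectant.
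3. Prepare solutions in bulk and freeze single-run aliquots, checking that the inhibitor redissolves and remains effective.
4. Use prelabeled vials and a repeating pipette, remixing every ten vials. Set minimum and maximum contact times at a defined temperature, based on your good runs, and split the batch if necessary. Test before shortening contact, working on ice or cutting the inhibitor dose, since each can make an aryl glucoside inhibitor worse than none in red cells. Your system may differ, so compare recovery after 0, 5, 10 and 30 minute holds, cold and at room temperature, with and without inhibitor.
5. Thaw a few vials at a time at 37°C, to the last sliver of ice.

Compare each change with the current method on split batches, measuring viable cell yield and next-day function. Then have each operator run a full load from the same worksheet, sampling first, last, center and edge vials. Medium-filled dummies save cells, and a thermocouple in a central one shows whether the larger load still cools at 1°C/min.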